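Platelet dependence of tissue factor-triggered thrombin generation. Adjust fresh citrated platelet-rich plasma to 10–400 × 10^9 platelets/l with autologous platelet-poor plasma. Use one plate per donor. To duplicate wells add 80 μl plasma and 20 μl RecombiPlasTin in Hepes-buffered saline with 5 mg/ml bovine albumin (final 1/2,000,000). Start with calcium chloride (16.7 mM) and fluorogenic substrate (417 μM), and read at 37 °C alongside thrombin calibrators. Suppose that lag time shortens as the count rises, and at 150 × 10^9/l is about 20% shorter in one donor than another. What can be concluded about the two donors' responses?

I first want to know how much trigger is present. If the stock contains very roughly 10 nM tissue factor, a two-millionfold dilution leaves about 5 fM, around a hundredth or less of the 0.5 to 1 pM usual for platelet-rich plasma. That is still several hundred thousand molecules per well, so random sampling of molecules is not the difficulty.

The difficulty is competition. At a few femtomolar, initiation is slow enough for contact activation, with no corn trypsin inhibitor present, to rival the added trigger. Traces of endogenous tissue factor and platelet activation during handling also count, and feedback turns small initial differences into appreciable shifts in onset. Albumin limits adsorption during dilution but removes none of these effects.

If the lag is roughly 15 to 25 minutes, 20% is only three to five minutes, which I could easily expect between runs of the same plasma under these conditions. Each donor also has a separate plate, so donor is confounded with trigger dilution, warming and sample age. Close duplicates would not exclude those shared errors.

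I would accept the within-plate trend, since more platelets supply more procoagulant surface, but I cannot conclude that the donors differ in their response to platelets or tissue factor. The 20% gap could well vanish or reverse on repetition. I would run both donors on the same plates with a shared trigger near 0.5 to 1 pM, collect blood into corn trypsin inhibitor, and include wells without tissue factor to confirm that the trigger controls the lag.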